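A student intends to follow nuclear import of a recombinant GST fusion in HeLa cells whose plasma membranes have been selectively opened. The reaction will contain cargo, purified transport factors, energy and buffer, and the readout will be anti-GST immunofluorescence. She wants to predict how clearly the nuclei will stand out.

**1. What may she see besides bright nuclei?**

She may see cytoplasmic background that obscures import, probably from cargo sticking non-specifically.

**2. What will adding 0.01% Triton X-100 to the reaction change?**

Background will fall, slightly more by eye than with 1% BSA. Nuclei still accumulate cargo and exclude antibodies at this dose.

**3. What should her integrity controls show?**

After the full incubation, detergent-free PARP staining should leave nuclei blank, except in a 0.25% Triton control. Unfixed nuclei should exclude cargo-sized dextran. With those results, she should keep the trace Triton in her reactions.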